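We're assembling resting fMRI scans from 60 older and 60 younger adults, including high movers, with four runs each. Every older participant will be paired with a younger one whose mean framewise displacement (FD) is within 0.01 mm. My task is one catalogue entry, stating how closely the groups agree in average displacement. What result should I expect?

This resembles a risky design, in which agreement on one summary is taken as agreement on everything behind it. People with the same mean FD can differ in the spikiness and rhythm of their movement, and a connectivity comparison can mistake the resulting artifacts for an effect of age.

For that to go wrong, though, the average has to stand in for something broader. Your entry concerns average displacement itself, which is exactly what mean FD measures. However the movements are arranged in time, the arithmetic holds: if every pair agrees within 0.01 mm, the group means must too.

Expect a difference no larger than that, and use the ordinary calculation. Average FD for each person as you did for pairing, then report both group means, their standard deviations and the difference, labelled as average displacement.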